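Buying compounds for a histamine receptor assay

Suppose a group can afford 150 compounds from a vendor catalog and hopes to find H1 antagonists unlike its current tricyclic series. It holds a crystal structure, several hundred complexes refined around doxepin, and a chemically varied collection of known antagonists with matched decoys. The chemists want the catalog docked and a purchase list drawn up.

The purchases depend on which pocket ranks the catalog. Choosing the most faithful doxepin pose is unreliable, because that pocket may favor tricyclics while one formed around a reversed pose admits other families.

Instead, describe the 25 or so best-scoring complexes by interaction fingerprints, which record contact types per residue. Cluster these by Jaccard distance and take each cluster's leader, even from one-member clusters. Dock the antagonists and decoys into these models and the crystal. Select whichever best enriches nontricyclic families, verify it on reserved antagonists, and only then rank the catalog.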